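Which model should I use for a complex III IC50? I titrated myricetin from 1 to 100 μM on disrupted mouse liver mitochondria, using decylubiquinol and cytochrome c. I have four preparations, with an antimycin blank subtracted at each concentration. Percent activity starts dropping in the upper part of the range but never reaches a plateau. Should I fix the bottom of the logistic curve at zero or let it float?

Before fitting either model, find out whether the drop is inhibition. Myricetin is redox-active and may move electrons to cytochrome c outside the enzyme. If that reaction runs faster when antimycin blocks complex III, even dose-matched blanks overcorrect. Your IC50 could then describe a growing blank.

Go back to the initial total rates, T, and antimycin rates, B. Plot both beside S = T − B against dose, in the same absolute units. Take changes from each preparation's vehicle, with confidence intervals across preparations, and split the loss using ΔS = ΔT − ΔB.

If T falls, B is stable and mitochondria-free controls show no myricetin effect, go ahead and fit, noting that a missing plateau leaves the estimate uncertain.

If B climbs while T holds within a narrow interval, report increased antimycin-insensitive reduction and give no IC50. If T also falls, the curve may mix inhibition with interference. In either case, test myricetin without mitochondria on each substrate and on both, though negative results cannot exclude a membrane-dependent bypass. Then check oxygen consumption, because side reactions can also mask real inhibition.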